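A measurement often needs only one sturdy part of a sample, and that part can come through treatment that wrecks the rest.

In protein research, biotin-tagged tissue is commonly thrown away after a colour stain, because the stain's avidin should block the tags. Sections developed with Deep Space Black nevertheless yield near-normal protein profiles, probably because extraction in hot detergent uncovers the tags again.

In sequencing, alkali unzips DNA, which ought to defeat library methods that need double strands. Yet certain alkaline extracts work well after clean-up. Enough DNA stays paired or pairs up again, though how is unclear.

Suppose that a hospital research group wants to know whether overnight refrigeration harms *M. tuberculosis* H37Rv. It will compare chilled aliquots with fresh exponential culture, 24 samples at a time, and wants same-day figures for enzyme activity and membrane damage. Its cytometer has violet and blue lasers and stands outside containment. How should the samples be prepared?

The bacteria must be killed before they are read, and as with the tissue and the DNA, it is easy to give up on information that is still there. Fixative is the feared treatment, and dye inside the cells is the sturdy part. Assuming heavy losses, the group might abandon cytometry or tolerate a faulty control.

The cases share no known mechanism, but calcein violet-AM and Sytox green staining does survive formaldehyde. On one laboratory's evidence, healthy exponential cells read about 90–95% calcein-only and 0–5% Sytox-only.

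Dissolve a vial of calcein violet-AM freshly in 25 µl DMSO, and add 0.5 µl to 100 µl of dilute culture with 0.2 µM Sytox. After a dark hour at 37°C, pellet and fix in buffered 4% formaldehyde for 30 minutes, validating inactivation before anything leaves containment. Set the Sytox boundary around the fresh control's entire stained live cluster.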